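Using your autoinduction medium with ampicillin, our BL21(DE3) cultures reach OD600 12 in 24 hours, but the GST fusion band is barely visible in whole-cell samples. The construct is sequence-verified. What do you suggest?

The likeliest cause is plasmid loss. Secreted beta-lactamase destroys ampicillin early, allowing cells that make no protein to reach a high density. Plate a diluted final culture with and without ampicillin. Far fewer colonies on the antibiotic would confirm it.

For the next run, use a fresh transformant and grow a short starter with 0.5% glucose to suppress leaky expression. Pellet it, resuspend in fresh medium to remove the beta-lactamase, and inoculate at 1:1,000 with 100 µg/mL carbenicillin. Use a baffled flask filled to 10 to 20%, growing for about four hours at 37 °C and then 20 hours at 25 °C.

The next possibility is weak induction. Extra glucose in the main culture delays or blocks lactose uptake, so add none. Alongside, induce the same starter in LB with 0.5 mM IPTG at OD600 0.6 for three hours, and test GST alone in both media. If both proteins appear only with IPTG, suspect the medium or its preparation.

If only the fusion fails, it is probably toxic, degraded or poorly translated. Run an anti-GST blot with loading matched by OD. Bands near 26 kDa suggest degradation or truncation, so try 18 °C and an earlier harvest, or Rosetta 2(DE3) if the gene has many rare codons. For a toxic fusion, fall back on glucose-repressed growth and a short IPTG induction.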